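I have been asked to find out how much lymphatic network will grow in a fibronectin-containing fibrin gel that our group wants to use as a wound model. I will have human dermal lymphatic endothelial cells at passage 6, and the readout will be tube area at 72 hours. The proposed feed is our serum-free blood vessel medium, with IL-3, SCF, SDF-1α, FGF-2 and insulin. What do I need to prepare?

My main concern is the feed. With only those five factors, lymphatic cells produce mostly cords that appear to fall apart, in fibrin as well as collagen. I could end up rejecting a perfectly good matrix because of the medium.

So I need four drugs ready before I cast: forskolin, SB239063 and tubacin at 10 µM each, and IBMX at 100 µM. Given from the first feed, they produce branching, open tubes within two to three days. My cells, passage, matrix and endpoint all fall within the range where this works, and I need no VEGF-C or phorbol ester.

The base will be Medium 199 with insulin-containing Reduced Serum Supplement II, FGF-2 at 50 ng/mL, and IL-3, SCF and SDF-1α at 40 ng/mL each. Because this is fibrin, I must also add aprotinin and extra glucose. I will renew everything at 48 hours. After fixation, CD31 confocal cross-sections will confirm lumens, and separate toluidine blue gels will give tube area at preset positions.

I will order the four drugs and feed them as soon as the fibrin sets.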